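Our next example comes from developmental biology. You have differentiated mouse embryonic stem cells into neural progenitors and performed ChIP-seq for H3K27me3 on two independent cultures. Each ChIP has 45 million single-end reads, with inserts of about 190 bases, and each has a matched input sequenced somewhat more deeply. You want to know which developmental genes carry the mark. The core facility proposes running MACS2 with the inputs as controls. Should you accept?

Yes, you should. To see why, ask where the program gets its idea of background. Give it a control, and it estimates local rates from that control. Give it none, and it uses the surrounding ten kilobases of the ChIP itself.

For a transcription factor, those ten kilobases are mostly background, with perhaps one narrow spike in the middle. They can be a better guide than a thin, uneven input, which may underestimate the background and let noise through. That is why, for narrow peaks, we compare calls with and without the control and inspect whatever it adds.

But look at what you precipitated. H3K27me3 spreads over domains that can run for tens of kilobases. Inside one, the neighborhood is itself signal. Use it as background and you ask the domain to stand out above itself. Finding more territory with the input is just what we would expect here, so a no-control list would be a misleading benchmark.

So you proceed in the ordinary way. First, filter the ChIP and input alignments identically. Second, run MACS2 on each culture, with the ChIP after `-t` and its input after `-c`. Add `--broad --broad-cutoff 0.1 -q 0.05 -g mm`, and supply your measured fragment length with `--nomodel --extsize 190`. Third, remove blacklisted regions. Fourth, compare the cultures and retain domains supported by both. Fifth, open the tracks. Silent Hox genes should lie under wide stretches of enrichment over input, while active housekeeping genes should have little. Do not demand sharp summits or a binding motif, because this mark has no reason to show either.

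Finally, overlap the domains with promoters and gene bodies, and report your settings, the number of domains and the total length they cover. That gives you your marked genes.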